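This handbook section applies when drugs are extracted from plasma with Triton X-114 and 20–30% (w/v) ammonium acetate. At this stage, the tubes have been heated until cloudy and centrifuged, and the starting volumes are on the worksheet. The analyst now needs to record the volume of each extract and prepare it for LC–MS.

1. Locate the viscous surfactant phase. This much salt can leave it between two aqueous layers, but check, because the order may vary with conditions.
2. Decant the top aqueous layer to expose the extract. Any bottom layer will stay behind.
3. Slowly withdraw that bottom layer with a microsyringe pushed to the tube's base. Otherwise, it adds salt, dilutes the analytes, and counts falsely as extract.
4. Only now measure the extract and dilute it with ethanol, because solvent would mix any leftover aqueous liquid into the sample.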